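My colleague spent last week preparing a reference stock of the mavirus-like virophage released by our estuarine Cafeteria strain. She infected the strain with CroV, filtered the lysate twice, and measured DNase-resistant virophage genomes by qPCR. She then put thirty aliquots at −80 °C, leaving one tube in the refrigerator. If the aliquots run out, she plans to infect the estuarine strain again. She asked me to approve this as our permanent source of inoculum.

I would not approve it yet. Frozen particles reportedly become noninfectious, although evidence is sparse and she can test a thawed aliquot for multiplication. Her fallback strain may also release a different mixture each time.

She should use the refrigerated tube now to inoculate a host with no inducible virophages, leaving CroV out. After a week of integration, she should clone the cells, identify carriers by qPCR, and freeze those. Infecting a thawed carrier with CroV then releases the virophage, usually so little that one low-dose round in unmodified host with CroV is needed. Approval should follow a successful recovery.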